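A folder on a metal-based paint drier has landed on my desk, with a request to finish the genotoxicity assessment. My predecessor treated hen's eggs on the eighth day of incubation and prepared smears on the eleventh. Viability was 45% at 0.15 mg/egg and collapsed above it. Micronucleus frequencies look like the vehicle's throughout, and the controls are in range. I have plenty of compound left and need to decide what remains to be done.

Day-8 embryos can be killed by less compound than it takes to induce micronuclei. With a ceiling well short of 1 mg/egg, my flat counts therefore settle little.

I'll move treatment to day 9, keeping it to one application because serial dosing has no known edge. Tolerance might double or even rise tenfold. That is thinly documented, so I'll remeasure survival, continuing beyond 1.5 mg/egg if soluble. Above all, my three or more doses must reach the new limit of at least 40% survival. Both controls and day-11 sampling stay unchanged.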